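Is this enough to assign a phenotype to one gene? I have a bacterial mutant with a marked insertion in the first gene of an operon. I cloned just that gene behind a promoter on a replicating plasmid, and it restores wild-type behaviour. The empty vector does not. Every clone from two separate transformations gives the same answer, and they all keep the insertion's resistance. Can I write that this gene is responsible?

Not yet. Your insertion may silence the later genes, and even a replicating plasmid can recombine with the chromosome through the cloned sequence. One crossover downstream of the insertion puts the plasmid's promoter ahead of those genes while keeping the marker. Empty vector lacks that sequence, so it cannot control for this. Downstream expression can also return in every clone across independent transformations. Evidence for the mechanism is indirect and its general frequency is unknown, so test your own strains.

Most importantly, measure downstream expression by immunoblot or RT-qPCR in the rescued clones, alongside wild type, mutant and vector control. Sample the cultures you phenotype.

Then test for repair using chromosomal primers outside the cloned region, and for integration using vector-to-chromosome junction PCR. Recovering free plasmid does not exclude integration.

If the phenotype recovers while downstream genes stay silent, your gene suffices. If they come back on, rescue implicates only the operon, although your gene may still matter. In that case, supply just the downstream genes to the mutant, verify their expression and assay again.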